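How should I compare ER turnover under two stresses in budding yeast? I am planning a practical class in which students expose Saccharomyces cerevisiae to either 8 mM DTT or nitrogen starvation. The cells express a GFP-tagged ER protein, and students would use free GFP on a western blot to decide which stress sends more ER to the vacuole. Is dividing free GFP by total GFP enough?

No. In budding yeast, 8 mM DTT blocks vacuolar protease activity. ER can therefore reach the vacuole without releasing GFP, and normalizing the band will not recover that missing signal.

Have the students measure arrival. Label vacuoles with a red marker such as Cpy1-mCherry, split a wild-type reporter culture between the treatments, and take images and blot samples from the same flasks at 12 and 24 hours. For each cell, calculate the share of GFP fluorescence inside the vacuole. Equal or greater vacuolar signal with less cleavage under DTT points to impaired proteolysis. A decrease in both should be written up as lower delivery.

Do not substitute autophagosome counts. In this species, DTT drives ER whorls directly into the vacuole without needing Atg1, Atg7, Atg8 or Atg16, so counts underestimate the response. Starvation-induced turnover does require Atg7, but continued uptake in a DTT-treated atg7Δ control is no reason to reject the result.

Book the fluorescence microscope for the class and have students rank the stresses by the vacuolar share of GFP.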